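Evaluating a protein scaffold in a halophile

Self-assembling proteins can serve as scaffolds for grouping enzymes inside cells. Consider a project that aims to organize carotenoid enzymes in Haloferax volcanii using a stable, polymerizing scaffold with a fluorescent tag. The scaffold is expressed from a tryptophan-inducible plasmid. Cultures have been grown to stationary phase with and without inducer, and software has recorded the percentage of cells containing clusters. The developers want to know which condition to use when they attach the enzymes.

Judge the conditions by cluster brightness and reversibility. With a stable, polymerizing fusion, promoter leak can make clusters as widespread in uninduced stationary cells as in induced ones. The uninduced cells, however, tend to hold several small clusters that clear after about 12 hours of renewed growth. Even gentle continuous induction tends to produce one persistent body an order of magnitude brighter, probably an aggregate. A percentage misses this distinction, and simply picking the brightest culture may select unusable protein.

Begin with a host carrying trpA on the plasmid or chromosome, and omit tryptophan from the preculture. An auxotroph is unsuitable because its supplement induces the scaffold. Dilute into fresh medium, reserving one culture for a low baseline after 12 to 18 hours. At the same dilution, set up an induction series between 0 and 0.25 mM tryptophan.

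Record all cultures with the same illumination, exposure and gain, chosen to span at least a tenfold difference without saturation. Faint clusters may disappear on a shared display, so supply an extra, labelled panel. Set its ceiling initially to a tenth of the induced maximum above background, and revise it once intensities are known.

For each condition, tabulate cluster number, size and intensity together with the percentage of positive cells. Keep any rings in a separate class. Compute cell intensity as mean pixel value minus background, and compare it with plasmid-free cells on a logarithmic scale.

Make these measurements at 0, 6, 12 and 18 hours of regrowth. Where solitary bright bodies persist, lower or shorten induction before attaching enzymes.

The expected ratio and clearance time have a narrow basis and may not hold for a scaffold. Some proteins seldom form foci at all, and persistence alone does not prove aggregation. Use the time course to establish how this particular construct behaves.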